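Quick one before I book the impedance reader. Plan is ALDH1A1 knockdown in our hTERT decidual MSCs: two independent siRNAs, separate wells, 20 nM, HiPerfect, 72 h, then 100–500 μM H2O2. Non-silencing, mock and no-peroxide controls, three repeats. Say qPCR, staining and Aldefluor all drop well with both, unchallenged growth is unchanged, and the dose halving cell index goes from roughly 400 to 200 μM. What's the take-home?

Going through what touches the cells, I'd start with the siRNAs, which could also hit relatives such as ALDH1A3 or ALDH2. Aldefluor wouldn't tell you, since several isozymes turn over its substrate. But to change the interpretation, two independent sequences would both have to suppress a protective relative enough to give the same twofold shift. That is unlikely unless both sit in conserved stretches, which a quick alignment will show, and your qPCR and staining confirm that the intended target falls.

HiPerfect and the RNA load can stress membranes or loosen attachment, which matters because cell index reflects spreading and adhesion as well as cell number. However, the mock and non-silencing wells share those exposures, along with the electrode surface and medium changes, and unchanged growth without peroxide argues against a baseline adhesion defect. The Aldefluor reagents and stains go on separate samples, so they can't affect the trace.

The peroxide itself is consumed by pyruvate, serum components and the cells, so its effective dose depends on medium and density. Shared medium could move the absolute values, but it would do so in every arm. To mimic your shift through density, you would need something like half as many cells in the knockdown wells, which would be evident in the growth data and pre-challenge cell index.

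So I'd book the reader. If the controls sit near 400 μM and both knockdowns near 200 μM, the take-home is that ALDH1A1 supplies much of the Aldefluor activity in this line and helps protect it against peroxide, with knockdown roughly doubling sensitivity while sparing basal growth. Clearance of lipid-derived aldehydes is a plausible mechanism, though untested here. Report the result as the dose halving cell index, and add a viability stain if you want to call it cell death.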